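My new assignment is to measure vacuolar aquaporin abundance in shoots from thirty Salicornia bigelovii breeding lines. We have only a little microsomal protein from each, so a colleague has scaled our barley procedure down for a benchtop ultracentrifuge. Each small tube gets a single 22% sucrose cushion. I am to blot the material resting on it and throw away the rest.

The cushion was chosen for barley, and these are Salicornia shoots. Their tonoplast settles near 26–31% (w/w) sucrose, so most would head toward the discarded pellet, whatever the rotor. Since that range is only estimated, I will first run pooled microsomes to equilibrium on a continuous 20–45% gradient, probe every fraction for V-ATPase, and measure its sucrose. Each small tube will then get two layers, one on either side of the measured peak density, and I will blot the band between them.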